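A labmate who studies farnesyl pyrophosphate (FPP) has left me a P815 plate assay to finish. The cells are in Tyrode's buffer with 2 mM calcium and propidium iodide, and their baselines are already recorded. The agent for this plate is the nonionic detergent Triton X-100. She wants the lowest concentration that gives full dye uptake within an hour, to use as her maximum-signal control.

A hasty answer would treat this as an FPP plate and wrongly blame the buffer for raising the required dose. That worry belongs to FPP because it needs calcium to kill but can also precipitate with it. To save that lipid, I would give it to cells in calcium-free saline for 10 minutes and then add CaCl₂ to 2 mM.

These wells, though, are getting Triton X-100. It is uncharged, does not form an insoluble calcium salt, and disrupts membranes directly. Withholding calcium would add washes and move the control out of its intended buffer for no benefit.

I'll leave the cells in Tyrode's and proceed normally. I'll make a twofold detergent series in the same buffer, running down from a final 0.2%, and add equal volumes to replicate wells without making bubbles. Some wells will get buffer alone. Then I'll read for an hour and divide each trace by its baseline. I'll report the lowest concentration that reliably reaches the top plateau, after confirming under the microscope that essentially every nucleus is stained.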